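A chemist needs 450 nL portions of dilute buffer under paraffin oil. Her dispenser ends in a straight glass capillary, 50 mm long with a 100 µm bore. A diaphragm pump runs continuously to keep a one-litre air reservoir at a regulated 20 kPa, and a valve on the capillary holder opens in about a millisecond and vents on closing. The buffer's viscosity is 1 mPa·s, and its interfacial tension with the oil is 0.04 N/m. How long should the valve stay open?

A steady-flow calculation can mislead when each shot starts a pump motor from rest. Much of a brief pulse is then probably spent building pressure, so the calculation overstates the volume, and the smallest repeatable drops are best sought at full pressure with very short pulses.

Here the reservoir is already pressurized. The capillary receives its working pressure almost as soon as the valve opens, so the ordinary Poiseuille calculation applies.

First subtract the capillary pressure, which is at most 2γ/r for tension γ and bore radius r. This is 2 × 0.04/(50 × 10⁻⁶) Pa, or 1.6 kPa, leaving a driving pressure ΔP of about 18.4 kPa. With viscosity η and length L, the flow is

Q = πr⁴ΔP/(8ηL) ≈ 900 nL/s.

The valve should therefore stay open for about 0.5 s, which is hundreds of times its switching time. As in any calibration, the chemist photographs several portions beside a scale, converts diameters with V = πd³/6, and adjusts the time in proportion.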